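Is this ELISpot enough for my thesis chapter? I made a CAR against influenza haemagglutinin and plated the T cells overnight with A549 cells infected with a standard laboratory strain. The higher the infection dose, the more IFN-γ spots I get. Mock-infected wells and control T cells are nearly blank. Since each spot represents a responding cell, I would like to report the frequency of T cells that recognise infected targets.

A spot tells you that a T cell secreted IFN-γ, but it cannot identify the trigger. Your targets shed haemagglutinin-coated virions overnight, even after washing, and those might activate the CAR directly. You would see the same trend and the same blank controls. This has not been established for every antiviral CAR, so test yours.

Run wells with purified virions and no A549 cells. Start with 50,000 T cells, zero virus and 0.5–8 infectious units per cell for 24 hours, using fewer cells if spots merge. Include irrelevant CAR and non-transduced cells, plus anti-CD3/CD28 positive controls. Virus-induced spots with only your CAR indicate virion recognition. You can also match the particle dose to your infected supernatants by qPCR, but don't subtract spot counts, since one T cell may respond to either stimulus.

Then stain unpermeabilised targets for haemagglutinin and measure their lysis against control T cells. Those readouts can support infected-cell recognition. Your current frequency describes cells responding to antigen on targets, on particles or on both.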